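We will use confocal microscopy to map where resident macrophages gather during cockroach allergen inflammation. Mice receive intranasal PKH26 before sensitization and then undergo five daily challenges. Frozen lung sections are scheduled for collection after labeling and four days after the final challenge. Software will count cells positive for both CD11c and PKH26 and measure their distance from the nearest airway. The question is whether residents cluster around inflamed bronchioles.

Collect additional lungs from labeled, allergen-exposed mice while challenges are under way, one day after the first and again around the fifth. Use three or four per time, with labeled saline controls and an exposed, dye-free mouse for background fluorescence.

Dendritic cells can hold PKH26 transiently in this period, and because they express CD11c, our software would score them as resident macrophages. The scheduled sections and saline tissue might reveal nothing, and nearby monocytes and granulocytes can remain dark.

Stain for CD64, MerTK and MHCII as well, avoiding solvents and detergents that extract membrane dye. Classify cells before opening the PKH26 channel, and use z-stacks to assign signal to individual cells. Tabulate positive cells and positive cells divided by total cells for each type. Score alveolar and interstitial macrophages separately from baseline onward, since labeling in both does not mean dosing failed.

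If dendritic cells are labeled, recalculate distances using only unambiguous macrophages and seek other evidence of residency. Support comes from one flow cytometry model, so our sections must establish the extent here.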